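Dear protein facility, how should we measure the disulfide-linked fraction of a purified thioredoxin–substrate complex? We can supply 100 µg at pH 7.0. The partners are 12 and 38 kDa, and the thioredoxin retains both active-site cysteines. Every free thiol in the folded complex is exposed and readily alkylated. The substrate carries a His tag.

Your bond has a reactive neighbour, and samples like that can keep changing between preparation and readout. Peptide–mRNA particles, for instance, can become less toxic in the refrigerator, probably as free peptide leaves solution.

The comparable worry comes from protein disulfide isomerase complexes. There, a buried resolving cysteine apparently evades N-ethylmaleimide (NEM) and severs the link during unfolding, so gels understate linkage. That requires a thiol which the blocker cannot reach. All of yours are accessible, so they will be capped before the protein unfolds.

Ordinary blocking is suitable. We will add 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer at 95°C for 5 minutes. With an equally loaded reduced lane, the linked fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).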